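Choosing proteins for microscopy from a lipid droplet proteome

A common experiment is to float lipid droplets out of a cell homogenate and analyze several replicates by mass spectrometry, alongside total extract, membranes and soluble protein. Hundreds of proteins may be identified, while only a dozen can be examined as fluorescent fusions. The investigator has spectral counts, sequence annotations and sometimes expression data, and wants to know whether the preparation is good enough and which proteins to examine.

Most people would first require enrichment over the controls and judge purity by the main coat protein. Both choices can mislead. In the alga Lobosphaera incisa, the major droplet protein is abundant in the droplet fraction but essentially unenriched, although other droplet proteins are clearly enriched and its own fusion reaches droplets in tobacco pollen tubes. Possibly, contaminants dilute its share of the droplet fraction while shed protein or stray droplets raise its share of the controls. Requiring enrichment loses this protein, and using it to judge purity rejects usable material.

Begin by checking the separation in your own counts. Other expected droplet proteins should be enriched, and chloroplast markers, where applicable, and cytosolic markers should be depleted. If only the coat protein has ratios near one, keep the preparation and derive no cutoff from it. If nothing separates, isolate again, however plentiful the coat protein is.

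Next, allow abundance alone to qualify a protein. Divide each spectral count by protein length and express it as a share of the sample's total. One reasonable scheme retains proteins with at least two peptides that occur in every droplet replicate, then accepts any of the following:

- Abundance is in the top 10%.
- Enrichment exceeds tenfold against any control.
- Detection is confined to droplets.
- The transcript rises more than fivefold on nitrogen starvation.
- The sequence has lipid-related homology.

Demand neither induction nor a hydrophobic anchor, since droplet proteins can lack either.

A sensible opening allocation gives most fusions to abundant proteins that are also enriched or coat-like, as scarcer ones can fail despite strong enrichment. Reserve a few for abundance alone, though these too can fail. Image each against a neutral lipid stain, and confirm important results in the native organism, since a foreign host may target them differently. Where the other markers separate, put the abundant, unenriched, coat-like protein among your dozen.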